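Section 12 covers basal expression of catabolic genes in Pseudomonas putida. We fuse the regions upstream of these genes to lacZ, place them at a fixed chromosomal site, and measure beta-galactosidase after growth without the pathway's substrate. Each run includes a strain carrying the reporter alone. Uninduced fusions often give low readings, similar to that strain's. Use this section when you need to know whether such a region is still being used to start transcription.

1. **Record the initial result as "indistinguishable from the no-insert control; weak activity unresolved."** An insert can reduce read-through, disrupt a junction promoter, or change the message's stability or translation. Background can thus fall by as much as a weak promoter adds, and replication will not correct this.

2. **Find candidate −10 elements on both strands.** Use mapped start sites where possible, because mutating the wrong site tells you little.

3. **Disable each with one substitution.** For sigma-70 promoters, change A to T at −11 or T to A at −7. Other sigma factors need different changes. Preserve length, junctions and regulator sites so that the background stays comparable. Divergent promoters may share a −10 region, so one change can disable both.

4. **Use the fully inactivated fragment as the baseline.** This choice matters most. If several promoters face lacZ, build each single mutant and one lacking them all. Single mutants cannot serve as zero, because losing one promoter may free its neighbor from interference.

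5. **Assay the intact, mutant and reporter-only strains together.** Use the same host and medium, since both affect expression.

6. **Subtract the fully inactivated mean from the intact mean.** For independent cultures, square the two standard errors, add them and take the square root to get the error of this difference.

7. **Score a reproducible decrease as activity.** This holds even if the intact fusion reads no higher than the reporter alone. Otherwise, report no activity detected from the tested elements under these conditions, as the real promoter may lie elsewhere.

8. **Check by in vitro transcription.** A product of the expected size should vanish with the mutation, although very weak promoters may give little to see.

9. **Make a new baseline for every fragment.** Evidence on these background shifts is thin, and their cause and direction are uncertain. Compare your inactivated fragment with the reporter-only strain to see the shift in your own system.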